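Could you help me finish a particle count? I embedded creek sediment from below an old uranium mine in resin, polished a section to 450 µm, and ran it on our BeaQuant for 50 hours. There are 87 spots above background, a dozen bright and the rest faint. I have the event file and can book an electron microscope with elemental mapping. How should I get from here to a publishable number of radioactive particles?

First, plot counts against time for each of the 87 spots, including the bright ones. Pull the timestamps from your event file, sort them into 25 two-hour bins, and show each bin as a fraction of that spot's total. Uranium-bearing grains give level traces. Surface air pockets tend to climb for roughly 4–10 hours and then flatten, so do not trim the start. Dust and electronic discharges usually begin high and die away. Either kind of artifact can also be erratic. A short-lived nuclide would fade too, but exponentially with its half-life.

This matters because, at 450 µm, some of your faint spots may be pockets with no radioactivity at all. Energy spectra will not reliably expose them, and if you shift the section they will move just as grains do.

Next, allow for noise. Calculate χ² = Σ(n − m)²/m, where n is each bin's raw count and m is their mean, merging bins until m exceeds five. Compare it with a chi-square distribution whose degrees of freedom are the number of bins minus one. A flat trace with few counts settles nothing.

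Then overlay the autoradiograph on an electron micrograph and look for bubbles and polishing pits. A climbing signal over a cavity is very probably false. If doubts remain, polish below 100 µm, blow off the dust, and acquire again. Polishing also removes real grains, so do your elemental mapping of the steady spots beforehand. Do not reject one merely for lacking a uranium match, since autoradiography can be more sensitive than the mapping.

Publish separate totals for steady sources, probable artifacts, and unresolved spots, together with the thickness. A brightness cutoff is no shortcut, as it loses weak grains and can admit false spots. State also that the count is incomplete, because uranium alphas escape only from about the top 20 µm.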